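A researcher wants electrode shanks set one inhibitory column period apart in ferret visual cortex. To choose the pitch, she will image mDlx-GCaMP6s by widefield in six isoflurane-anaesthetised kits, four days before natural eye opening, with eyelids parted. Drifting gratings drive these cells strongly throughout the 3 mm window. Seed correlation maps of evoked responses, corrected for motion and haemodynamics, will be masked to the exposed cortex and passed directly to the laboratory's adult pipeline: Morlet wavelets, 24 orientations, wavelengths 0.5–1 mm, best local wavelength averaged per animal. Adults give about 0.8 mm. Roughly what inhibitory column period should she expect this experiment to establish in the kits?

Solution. The tempting estimate is the adult 0.8 mm, perhaps reduced slightly for a smaller brain. For the experiment to establish that, gratings must activate inhibitory cells in repeating patches, the correlation maps must preserve those patches, and the wavelet output must follow their spacing.

Signal strength is not the obstacle, since the cells respond strongly despite isoflurane, and motion and haemodynamics are corrected. The window is also adequate for a rough estimate, holding nearly four adult periods. Cortical growth might shift a real spacing modestly, but would not make it unmeasurable.

The serious question is whether the evoked response is patchy at this age. Four days before eye opening, orientation selectivity is immature, and interneurons pooling broad input may respond almost uniformly to every grating. Strong responses throughout the window are entirely compatible with that. Spontaneous activity can already be modular in young cortex, but she is analysing evoked activity, where shared drive could swamp such structure and leave correlations broadly positive everywhere.

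The pipeline would not reveal this. It chooses the best wavelength between 0.5 and 1 mm at every location, however poor the fit. Noise, smooth gradients and the mask edge all produce a winner, and averaging those winners can easily give 0.7 to 0.9 mm. That would resemble the adult result even with no columns present. Agreement among six kits would be little reassurance, because all six pass through the same restricted filters.

She should therefore expect this experiment, as designed, to establish no inhibitory column period, although it will probably print a plausible one. Nearly uniform evoked activity is a substantial risk rather than a certainty, but the pipeline's inability to reject it is clear. She should leave the pitch undecided until the unfiltered correlation maps show repeating peaks and troughs stronger than those from nonperiodic surrogate data with the same mask.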